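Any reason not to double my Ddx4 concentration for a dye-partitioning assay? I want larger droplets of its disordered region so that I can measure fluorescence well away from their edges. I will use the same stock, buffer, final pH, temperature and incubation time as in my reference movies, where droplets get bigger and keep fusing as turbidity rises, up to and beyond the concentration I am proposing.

Go ahead and double it, because your movies already cover that concentration under your assay conditions. Trying a dilution first matters when a sample is clear or nonfusing and its response to concentration is unknown. His-tagged TDP-43 low-complexity domain reconstituted from powder in weak phosphate, for instance, makes smaller droplets that stop fusing when raised from 40 to 100 μM. You have direct evidence that your droplets grow and stay able to fuse, so another dilute sample would add nothing. Prepare the doubled concentration and measure partitioning as planned.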